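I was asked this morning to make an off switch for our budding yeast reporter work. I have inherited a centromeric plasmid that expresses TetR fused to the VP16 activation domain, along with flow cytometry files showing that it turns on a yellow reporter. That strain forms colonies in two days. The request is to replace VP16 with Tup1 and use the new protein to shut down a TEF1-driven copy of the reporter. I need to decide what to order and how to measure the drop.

I will keep the DNA-binding domain and make the swap as requested, giving TetR, a linker with an SV40 nuclear localisation signal, and Tup1, in that order.

I would hesitate if the activator were built on Zif268. Its nine-base site turns up by chance about 90 times in the yeast genome, and carrying Tup1 to those places probably silences genes that the cell needs. Such a fusion can leave no pickable colonies even when the matching activator is harmless. But my plasmid carries TetR, whose operator spans 19 bases. With a genome size G of 12 million bases and a site length L of 19, the expected number of chance matches, 2G/4^L, is far below one. TetR–Tup1 is compatible with normal colony growth, so I have nothing to redesign.

The rest is routine.

1. I will express the fusion from the HAC1 promoter on the centromeric plasmid. That moderate level is enough to silence a strong target.
2. I will insert four tet operators into the TEF1 promoter of the reporter. I do not need a promoter library.
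3. I will make a control with this modified reporter and an empty vector. The insertions can change expression, so this is my baseline.
4. I will transform the strain we actually intend to use, since tolerance of a fusion can depend on background, and pick colonies after the usual two or three days.
5. I will measure single cells, subtract autofluorescence, and divide the baseline signal by the repressed signal. Something around a hundredfold would be reasonable. Most cells should be dark, with perhaps one in ten brighter, possibly because they have lost the plasmid.
6. I will add 50 µM tetracycline to a parallel culture and check that the whole population lights up again.

I can order the primers today and book the cytometer on our normal schedule.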